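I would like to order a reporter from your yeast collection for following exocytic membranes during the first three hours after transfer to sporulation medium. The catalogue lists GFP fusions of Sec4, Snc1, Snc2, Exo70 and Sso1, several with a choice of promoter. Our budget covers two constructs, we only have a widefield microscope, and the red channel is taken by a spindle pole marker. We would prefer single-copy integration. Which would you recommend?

I would order GFP-Snc2 and GFP-Sec4, both tagged at the N terminus. Choose Snc2 over Snc1 because sporulation medium is essentially acetate starvation, in which low-expression GFP-Snc1 becomes diffuse in nearly all cells, while GFP-Snc2 stays bright on a remodeled trans-Golgi network. Sec4 complements it as the most direct marker of secretory vesicles, and its concentrated signal suits widefield imaging.

Choose the native promoter for Sec4 if offered, and a modest constitutive one such as SED5 for Snc2. Avoid GAL promoters, which need galactose, and confirm that both versions are integrating. Insert Sec4 at a marker locus, leaving the native gene intact. Snc2 can be tagged at its own locus.

Exo70 is better for tethering sites but tends to be faint, while Sso1 is the better second choice if you mainly want the target membrane.

Expect polarized signal to fade as budding stops. Prospore membranes form at the spindle poles in meiosis II, usually after your three-hour window even in SK1, so early cells may show only diffuse Sec4 or faint puncta. Snc2 should label a few enlarged puncta, but sporulating diploids may differ, so run a short pilot. Include growing cells and a sample at about five to eight hours (later in slower strains) as positive controls, plus an untagged strain for autofluorescence. Mount in sporulation medium, take short z-stacks, and check that each tagged diploid sporulates normally.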